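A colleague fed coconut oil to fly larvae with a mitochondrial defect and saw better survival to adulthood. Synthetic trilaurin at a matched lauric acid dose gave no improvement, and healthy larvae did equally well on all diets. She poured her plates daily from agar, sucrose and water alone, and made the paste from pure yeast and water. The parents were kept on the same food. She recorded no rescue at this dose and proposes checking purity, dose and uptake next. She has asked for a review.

Her proposal is sound. A synthetic supplement can falsely appear inactive when the medium contains an additive that stresses already damaged mitochondria, such as the antifungal nipagin. In that case, the diets should be compared with and without the additive before anything is reformulated. Her animals, however, encounter only agar, sucrose, water, yeast and the supplement. There is no preservative to remove, so she should proceed with the usual follow-up.

1. Confirm the identity and purity of the trilaurin, using the lot's certificate and chromatography. Recheck the calculation that matched it to the oil.

2. Test doses below and above the original one, alongside plain paste and coconut oil. Include healthy larvae, since a higher dose may be harmful. Five independent plates of 25 first-instar larvae per condition are a reasonable start, with more if plates vary widely.

3. Check delivery. Use dyed paste in a separate group to confirm feeding, then measure lauric acid in larval lipids after allowing the gut to clear. Trilaurin is solid at rearing temperature, but that alone does not show poor absorption. If uptake is low, try a better dispersion with its own vehicle control.

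4. If uptake is adequate and rescue is still absent, combine trilaurin with other major fats from the oil. She can also fractionate the oil and follow the activity.

5. For every treatment, subtract survival on plain paste from supplemented survival, and give a confidence interval with plates as replicates. Compare any successful preparation directly with the oil before claiming that it explains the full effect.

Her current conclusion can stand as written: this preparation did not rescue at the dose tested.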